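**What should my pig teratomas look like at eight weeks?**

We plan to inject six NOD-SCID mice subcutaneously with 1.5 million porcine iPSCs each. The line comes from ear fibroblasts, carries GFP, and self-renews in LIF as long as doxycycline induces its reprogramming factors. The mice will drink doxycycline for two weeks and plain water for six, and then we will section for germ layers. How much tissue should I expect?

**Best answer**

Possibly too little to score. Your schedule removes something the cells live on and then counts on six more weeks of growth. Settling into a new site needn't end a dependence, and tissue built with outside support can recede when that support stops.

Here the support is doxycycline. Even established pig grafts can halve in diameter within a week of losing it, probably because they still need the transgenes. That is nearly 90% of their volume. At two weeks yours may not even be palpable, so you could find an empty site and wrongly decide that the line cannot differentiate.

Grow the tumor first, and let its size set the withdrawal date. Give 2 mg/mL doxycycline in the water from injection until it approaches 10 mm, within humane limits. Allow about seven weeks, though that timing rests on a single line. Then change to plain water, measure daily and harvest after seven days, or sooner if the diameter halves or falls to 5 mm. By a week, markers of all three germ layers can already be detected in GFP-positive cells.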